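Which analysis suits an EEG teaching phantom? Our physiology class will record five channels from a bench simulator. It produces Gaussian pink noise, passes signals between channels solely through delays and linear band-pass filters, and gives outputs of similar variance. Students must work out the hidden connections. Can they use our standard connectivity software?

Yes, partial directed coherence (PDC) suits this. The worry would be nonlinear coupling: two quadratic links from one source can litter a simulated network with false connections. Reports differ across labs, so that situation calls for a matched simulation and a comparison with partial mutual information on mixed embedding (PMIME).

Your filters are linear, though, and your outputs are Gaussian with similar variance. Pink noise is no obstacle, and PMIME does poorly with band-limited links. Although a low-frequency connection can elude either method, use PDC with 100 phase-shuffled surrogates at p < 0.05.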